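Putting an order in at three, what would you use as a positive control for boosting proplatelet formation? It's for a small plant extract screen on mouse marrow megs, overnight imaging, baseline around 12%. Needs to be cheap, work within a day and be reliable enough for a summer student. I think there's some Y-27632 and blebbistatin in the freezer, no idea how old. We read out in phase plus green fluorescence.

Order fresh Y-27632 dihydrochloride and use it at 10 µM. It's cheap, works overnight and won't interfere with your green channel. Skip the blebbistatin, which fluoresces and is both inactivated and phototoxic under blue light.

- Make a 10 mM stock in sterile water and freeze single-use aliquots at -20°C.
- Try 5, 10 and 20 µM on two preps before the student starts, testing the old stock alongside. A rise from 12% to around 20% would be a reasonable result, though preps vary.
- Put at least three positive and three vehicle wells on every plate, with solvent matched to the extracts.
- Include cell-free extract wells, since many plant compounds fluoresce.

If the boost is too small, try para-aminoblebbistatin at 10 to 20 µM, which costs more but is photostable and essentially nonfluorescent. A free alternative is serum-free DMEM straight after enrichment, which seems to hold cells in G1, when they extend. Results vary between labs, so pilot it for extension and viability. Keep serum in extract and vehicle wells, since starvation could mask hits.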